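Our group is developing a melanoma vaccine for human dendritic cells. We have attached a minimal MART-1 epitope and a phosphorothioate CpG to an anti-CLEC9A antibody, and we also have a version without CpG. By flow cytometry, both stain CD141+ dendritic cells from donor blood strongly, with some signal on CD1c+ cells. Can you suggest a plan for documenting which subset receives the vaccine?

The customary approach is to match staining to receptor expression and subtract a naked isotype, but that assumes only the antibody binds. A coupled minimal epitope can attach to dendritic cells even on ice, and phosphorothioate DNA offers another attachment route. The peptide evidence comes from one ovalbumin epitope in mice, so your MART-1 peptide may or may not behave that way. Here is how to find out.

1. Prepare an isotype partner for each vaccine, carrying comparable amounts of the same cargo. Everything else depends on this comparison. Test these, the vaccines and unmodified anti-CLEC9A on CD141+ and CD1c+ cells.
2. Run dilution curves spanning roughly 0.3–120 nM, and select a point below the plateau. Try 30 nM initially, remembering that conjugation may change the saturation point.
3. Expose cells to competitor for 15 minutes, then add conjugate. Begin with 100 µg/ml unlabelled anti-CLEC9A, 15 µM free unbiotinylated MART-1 peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. Test pairs and all three as well, to uncover masked routes.
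4. Within each donor and subset, compute the share of median fluorescence lost as (unblocked − blocked)/(unblocked − background). Do not force the shares to add up to one. The epitope is implicated if free peptide nearly eliminates isotype-peptide staining while only reducing the targeted version. Loss with oligonucleotide implicates CpG. Record HLA types, because class I is a possible, though unproven, peptide partner.
5. Should the epitope bind, redesign around a genetic antigen fusion, or try a longer peptide. Verify that excess antibody now takes staining to baseline and that the corresponding isotype barely registers. Repeat this with CpG attached, since it can make even a fusion bind off target.
6. Assess uptake and T-cell priming against the cargo-matched isotype in a suitable in vivo model, such as humanised mice. Cleaner binding does not guarantee a stronger response.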